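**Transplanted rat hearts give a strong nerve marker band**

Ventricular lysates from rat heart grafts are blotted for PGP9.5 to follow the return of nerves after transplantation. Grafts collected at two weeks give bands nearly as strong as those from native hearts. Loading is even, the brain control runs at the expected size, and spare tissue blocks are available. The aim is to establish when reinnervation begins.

**Likely cause:** Cardiomyocytes make PGP9.5 (UCHL1) themselves. In mice, they account for roughly three quarters of the healthy myocardial signal and for its increase after infarction. Lysate bands therefore cannot measure nerve supply, even in native hearts.

**Remedy:** Section the blocks and co-stain for PGP9.5, troponin T and tyrosine hydroxylase. In matched regions, measure only fibers outside myocytes, divide their area by myocardial area, and average per heart.

**Caution:** The mouse estimate is provisional and may not transfer to rats. Check using tissue whose denervation has been confirmed by microscopy.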